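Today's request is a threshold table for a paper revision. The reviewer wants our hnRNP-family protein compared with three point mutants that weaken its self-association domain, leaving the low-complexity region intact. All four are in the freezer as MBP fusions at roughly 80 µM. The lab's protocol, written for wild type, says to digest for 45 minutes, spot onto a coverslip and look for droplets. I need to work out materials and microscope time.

This has to become an overnight experiment. The mutations weaken the contacts that probably help wild type nucleate quickly, and a weak construct can sit fully cleaved for 10–12 hours before any droplet appears. At 45 minutes, I could not distinguish a slow sample from one below threshold, so I would not even have a lower bound.

Open coverslips would dry, which means I need chambers that I can close right after adding protease. I also need stronger stocks. I will concentrate the intact fusions, aiming for final concentrations reaching at least 300 µM, and reserve parallel digests for a cleavage gel.

All four series, wild type included, will stay at 20°C and be scored at 16 hours. I cannot assume that is enough for these mutants, so I will book a second session at 24 hours. If more dilute chambers have turned positive, the comparison moves later for everyone.

Only round droplets will count, with fibrils and clumps noted separately. The table will list apparent thresholds as last-clear to first-positive intervals, alongside buffer, temperature and incubation time.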